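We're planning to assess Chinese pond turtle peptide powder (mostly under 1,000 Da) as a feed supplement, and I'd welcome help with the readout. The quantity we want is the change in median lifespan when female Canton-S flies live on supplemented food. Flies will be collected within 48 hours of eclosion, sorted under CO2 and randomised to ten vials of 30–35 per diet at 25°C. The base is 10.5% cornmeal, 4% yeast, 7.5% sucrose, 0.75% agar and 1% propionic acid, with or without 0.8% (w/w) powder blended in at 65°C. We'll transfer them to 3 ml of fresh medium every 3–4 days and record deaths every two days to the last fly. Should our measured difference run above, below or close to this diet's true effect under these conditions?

The powder first has to reach the flies. Peptides under 1,000 Da generally dissolve readily, and 0.8% supplies about 24 mg per vial. Brief blending at 65°C should destroy very little, and browning reactions will be limited because sucrose is non-reducing. Microbes could consume some, but propionic acid and fresh vials every 3–4 days restrict this. Most powder stays behind in uneaten food, which does not lower the concentration in what is eaten.

Once swallowed, much will become amino acids. The yeast supplies roughly 2% protein, so the supplement is an appreciable addition and could alter feeding, egg laying and survival. Those changes belong to this diet's true effect, although they would prevent attributing it to a special peptide activity.

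The flies must then become recorded deaths. Many females will have mated, and their larvae can soften the food and trap adults. To distort the comparison, accidental losses would need to be substantial and unequal between diets. Frequent transfers remove larvae before the heaviest churning, and long before offspring emerge at about ten days to contaminate the count. Escapes should be few and can be censored. Finally, scoring every two days delays recorded deaths by about a day in both groups, which cancels in the difference, leaving only some rounding.

The measured difference in median lifespan should therefore run close to the diet's true effect under these conditions, with no appreciable bias in either direction.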